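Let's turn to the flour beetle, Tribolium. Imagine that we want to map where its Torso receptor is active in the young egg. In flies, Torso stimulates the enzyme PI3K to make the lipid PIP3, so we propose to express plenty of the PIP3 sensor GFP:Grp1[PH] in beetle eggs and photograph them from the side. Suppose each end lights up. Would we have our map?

A quick map could credit Torso with fluorescence that doesn't need it. In early Drosophila embryos, this sensor, strongly expressed, is enriched at both poles even with maternal Torso gone. If beetles share that behavior, we'd draw two active zones with or without a receptor.

So we first photograph a few normal and Torso-depleted eggs, matched for age and settings, with the depletion confirmed independently. If the ends fade, we use the view. If they don't, we label membranes in the depleted eggs and turn down PI3K. When the sensor falls against the label, real PIP3 is the likely source. When the label is just as concentrated at the ends, we normalize to it.

There's a question at the back. "How much can we trust that correction, and what if neither test shows anything?"

It accounts for the amount of membrane and nothing else, so it can't exclude binding to another lipid. If neither test helps, try less sensor first, then a different one, repeating the depletion comparison each time. We put only the signal that depends on Torso on our map.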